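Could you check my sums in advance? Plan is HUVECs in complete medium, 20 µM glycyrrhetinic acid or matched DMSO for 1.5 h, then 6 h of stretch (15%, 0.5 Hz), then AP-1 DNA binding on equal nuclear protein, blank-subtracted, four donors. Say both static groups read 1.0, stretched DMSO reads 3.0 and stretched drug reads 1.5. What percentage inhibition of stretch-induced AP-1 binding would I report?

I'll follow a cell through the day. It spends 90 minutes in complete medium while glycyrrhetinic acid enters its membranes and reduces gap-junction coupling. It then goes through about 10,800 stretch cycles, still fed and still in the drug, before its nucleus is extracted.

Could it be dying by then, so that weak AP-1 binding only looks like inhibition? To explain the result, roughly half of the nuclear protein would have to come from cells with no activity, or three quarters from cells unable to respond. That seems unlikely after 7.5 hours at 20 µM, an ordinary concentration for uncoupling cells, especially as serum albumin binds some of the drug. Detached cells wash away, and equal protein loading corrects for their loss. The unchanged static reading also argues against general poisoning. Drug and stretch together could be harsher than either alone, but a look at the monolayers before harvest should reveal damage on that scale.

I also wonder whether the cell is still responding when collected. AP-1 may have peaked earlier, but the stimulus continues until harvest, and the threefold signal in DMSO shows that there is still a response to inhibit. With prompt, cold extraction, the comparison holds for that time point.

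Stretch therefore adds 3.0 − 1.0 = 2.0 with DMSO and 1.5 − 1.0 = 0.5 with drug. I would report 100 × (1 − 0.5/2.0) = 75% inhibition of stretch-induced AP-1 binding at 6 hours. The 50% fall from 3.0 to 1.5 describes total binding, which includes the baseline.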